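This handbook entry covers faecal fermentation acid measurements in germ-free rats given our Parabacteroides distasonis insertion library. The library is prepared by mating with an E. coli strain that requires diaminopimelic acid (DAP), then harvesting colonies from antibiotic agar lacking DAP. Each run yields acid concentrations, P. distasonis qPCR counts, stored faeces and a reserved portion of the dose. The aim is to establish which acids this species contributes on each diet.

A hasty report could credit P. distasonis with acids made by E. coli donor that survived selection.

1. Plate the reserved dose aerobically with and without DAP. The recipient cannot grow in air, so colonies indicate donor or another contaminant.
2. Whatever grows, test faecal DNA by shotgun profiling or E. coli qPCR, because recipient qPCR misses the donor. Include blanks, germ-free samples and a donor spike.
3. Confirm positives with donor markers and culture, since DNA can outlast cells.
4. Report confirmed carryover as a mixed exposure, because either species could explain the acids.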